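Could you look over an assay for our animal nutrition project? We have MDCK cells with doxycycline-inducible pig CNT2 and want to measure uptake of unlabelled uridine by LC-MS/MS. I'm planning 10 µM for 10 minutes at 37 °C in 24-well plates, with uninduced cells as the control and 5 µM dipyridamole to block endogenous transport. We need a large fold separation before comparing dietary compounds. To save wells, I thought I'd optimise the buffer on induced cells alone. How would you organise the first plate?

Give half that plate to uninduced cells, because induced wells alone can point you to the wrong buffer. In 293 cells expressing inducible human CNT3, 5 µM dipyridamole about doubles the induced signal from unlabelled uridine, while the control rises nearly fourfold. The peaks get bigger and the fold separation halves. Whether this carries over to pig CNT2 in MDCK cells isn't established, so make that the question for your first plate.

1. Seed the wells evenly. Induce half with doxycycline and leave the rest uninduced.

2. Prepare three solutions of 10 µM uridine with matched solvent: one without inhibitor, one with 5 µM dipyridamole, and one with 50 nM nitrobenzylthioinosine (NBMPR). NBMPR selectively blocks ENT1. It is the choice for a wide ratio in the 293 system, where omitting inhibitor is nearly as good, so both options are worth trying in your cells.

3. Apply each solution to replicate induced and uninduced wells, so that inhibitor and substrate arrive together. Incubate for your planned 10 minutes at 37 °C.

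4. Remove the solutions, wash quickly with cold buffer, extract, and measure uridine. Treat all six groups identically.

5. For each inhibitor, calculate two changes: induced signal with inhibitor divided by induced signal without, and uninduced signal with inhibitor divided by uninduced signal without.

6. Compare those changes. If the uninduced signal rises proportionally more, beyond the scatter of your replicates, that inhibitor is costing you separation, however strong the induced peak looks.

7. Calculate the induced/uninduced ratio for each solution, always using the control that received the same solution.

Keep dipyridamole if it gives the best ratio in your line. Otherwise, take the better of NBMPR and plain buffer forward to the dietary compounds.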